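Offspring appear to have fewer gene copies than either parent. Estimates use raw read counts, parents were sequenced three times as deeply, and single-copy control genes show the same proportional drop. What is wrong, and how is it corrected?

The apparent loss is a sequencing depth artefact. Raw counts reflect both copy number and the amount sequenced, so offspring with a third of the depth give about a third of the reads. The matching drop in single-copy controls confirms it.

Normalise within each individual. Divide mean depth across the target gene by the median depth of several single-copy controls, then multiply by two for copies per diploid genome. For example, a parent with 180x at the target and 60x at the controls has six copies, as does an offspring with 60x and 20x. If you use counts, divide each by its region's length first.

Process all samples identically, using autosomal controls with GC content similar to the target. Take care with mapping quality filters, which can discard reads shared between near-identical copies. There is no need to downsample the parents, though offspring estimates will be noisier. If any still fall outside what their parents could transmit, allowing for that uncertainty, check those by ddPCR.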